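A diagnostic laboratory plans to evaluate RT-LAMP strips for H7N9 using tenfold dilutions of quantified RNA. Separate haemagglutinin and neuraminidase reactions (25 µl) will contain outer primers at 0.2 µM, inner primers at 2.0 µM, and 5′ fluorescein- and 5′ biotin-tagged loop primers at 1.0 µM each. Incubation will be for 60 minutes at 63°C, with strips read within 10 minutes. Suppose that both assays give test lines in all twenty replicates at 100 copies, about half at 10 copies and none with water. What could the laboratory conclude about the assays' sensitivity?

RT-LAMP copies RNA into DNA and amplifies it at one temperature using a strand-displacing polymerase. The loop primers speed the reaction and here also introduce fluorescein and biotin. Products carrying both tags bridge the coloured particles and the capture reagent on the strip, producing a test line. A dilution series read on strips therefore measures the whole process, from reverse transcription to visible signal.

One might wonder whether the tags hinder amplification. They sit at the 5′ ends, away from the 3′ ends that the polymerase extends, so little interference is expected. More importantly, the tagged primers are part of the assay being evaluated. Any cost they impose is already included in the observed detection rates, and a comparison with untagged primers would not alter those rates.

The laboratory could conclude that both the haemagglutinin and neuraminidase assays have a detection limit of 100 RNA copies per 25 µl reaction, taken as the lowest tested level at which at least 95% of replicates were positive. Twenty positives out of twenty meets the usual working criterion. At 10 copies, each assay detects the target only about half the time, so that level cannot be claimed as reliable. Such intermittent detection is normal near the limit, where a few molecules may or may not start amplification. The negative water reactions support reading the lines as template-dependent.

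The input giving 95% detection probably lies between 10 and 100 copies, and intermediate dilutions would locate it more closely if needed. This is analytical sensitivity with quantified RNA, while the proportion of infected patients detected is a separate measurement made with clinical specimens. The result to report is that both assays reliably detected 100 copies per reaction after 60 minutes at 63°C, with about 50% detection at 10 copies.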